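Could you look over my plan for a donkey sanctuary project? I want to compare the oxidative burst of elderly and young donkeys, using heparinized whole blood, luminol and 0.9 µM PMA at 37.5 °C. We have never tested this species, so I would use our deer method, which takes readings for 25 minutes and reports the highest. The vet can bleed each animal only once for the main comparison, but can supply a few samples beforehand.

Use those early samples to choose your run length. In horse blood under similar conditions, the light peaks at around 50–60 minutes, for reasons still unsettled. Donkeys may or may not be as slow, but if they are, stopping at 25 minutes would understate their peaks and could make slower animals look weaker.

Read a few samples from each age group every 5 minutes, with buffer controls, for 90–120 minutes or until the signal clearly falls. Then choose a window that includes the slowest animal's decline before you book the main bleed.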